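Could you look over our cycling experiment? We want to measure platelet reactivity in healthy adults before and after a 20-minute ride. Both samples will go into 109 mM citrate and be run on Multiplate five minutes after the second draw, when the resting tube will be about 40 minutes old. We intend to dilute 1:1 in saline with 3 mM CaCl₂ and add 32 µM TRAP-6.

Give both tubes the same wait. With calcium, TRAP aggregation is about 30% lower at five minutes than at 30, which could mask an exercise-induced rise. Calcium gives about 20 units less than plain saline that early, although it gives about 20 more from 30 minutes onward.

Hirudin tubes with saline are best if available. If you had to run citrate at five minutes, plain saline would give the larger response and need its own reference range. Since you can wait, keep the calcium and test each tube 40 minutes after its own draw.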